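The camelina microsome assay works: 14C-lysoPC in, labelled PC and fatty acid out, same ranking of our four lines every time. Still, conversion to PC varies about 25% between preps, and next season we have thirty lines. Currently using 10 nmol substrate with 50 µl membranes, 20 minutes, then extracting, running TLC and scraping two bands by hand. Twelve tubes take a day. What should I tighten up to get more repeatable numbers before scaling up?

I'd first load by protein rather than volume, since 50 µl holds different amounts of membrane from each prep, and excess lysoPC per mg can favour fatty acid over PC. Then tighten these:

- Measure endogenous lysoPC in a few preps by TLC and GC, since it dilutes your label. Compare a matching dose with your 10 nmol before fixing nmol per mg.
- Run 5, 10 and 20 minutes at three protein levels with your most active line, and choose linear conditions consuming under about 20% of the substrate.
- Harvest at a fixed seed age, and freeze membranes in single-use aliquots at −80 °C.
- Count the lysoPC band too, and express PC as a fraction of recovered counts to cancel extraction losses. New PC can become diacylglycerol, so check that band once and include it if substantial.
- Include a pooled reference prep and a blank in every run.

Assay three independent preps of one line in triplicate to see whether the remaining scatter comes from the prep or the assay. For thirty lines, randomise biological replicates across days, and borrow a phosphorimager if you can to eliminate scraping.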